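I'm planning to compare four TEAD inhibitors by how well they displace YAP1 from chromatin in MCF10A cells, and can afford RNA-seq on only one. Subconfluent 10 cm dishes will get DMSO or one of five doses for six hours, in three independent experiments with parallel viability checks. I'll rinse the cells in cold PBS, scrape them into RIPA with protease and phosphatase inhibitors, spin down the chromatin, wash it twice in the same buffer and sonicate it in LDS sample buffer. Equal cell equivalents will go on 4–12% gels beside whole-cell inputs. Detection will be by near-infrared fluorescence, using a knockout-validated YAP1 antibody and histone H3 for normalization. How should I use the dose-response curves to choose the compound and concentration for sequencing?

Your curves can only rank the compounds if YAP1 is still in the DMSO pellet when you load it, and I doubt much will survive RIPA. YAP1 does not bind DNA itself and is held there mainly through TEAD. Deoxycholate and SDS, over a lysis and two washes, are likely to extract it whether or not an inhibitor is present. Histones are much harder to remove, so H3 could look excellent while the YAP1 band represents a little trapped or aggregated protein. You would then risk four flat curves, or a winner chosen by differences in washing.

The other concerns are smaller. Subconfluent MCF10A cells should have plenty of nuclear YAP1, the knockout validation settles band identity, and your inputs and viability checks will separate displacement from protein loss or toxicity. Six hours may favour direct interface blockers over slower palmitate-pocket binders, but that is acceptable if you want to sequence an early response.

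Gentler detergent is tempting, but would it remove the problem or only shrink it? Any native wash gives YAP1 time to leave TEAD, so you could still be ranking compounds on an unrepresentative remnant. Linking the proteins covalently before lysis addresses that directly.

Treat PBS-rinsed cells with 1 mM DSP, a reducible crosslinker that enters cells, for 30 minutes at room temperature. Quench with Tris before extracting, and withhold DTT until the final ten minutes at 70°C in sample buffer. Start with vehicle and top-dose dishes beside uncrosslinked partners, since losses can differ between laboratories and you need to know your own. Much more pellet YAP1 after DSP, with actin still depleted, would point to washout in the native preparation.

Once the crosslinked controls give a clear signal, collect all four curves that way. Take forward the inhibitor that most deeply and consistently lowers YAP1/H3 without reducing viability or input YAP1, using the lowest concentration that achieves its full effect.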